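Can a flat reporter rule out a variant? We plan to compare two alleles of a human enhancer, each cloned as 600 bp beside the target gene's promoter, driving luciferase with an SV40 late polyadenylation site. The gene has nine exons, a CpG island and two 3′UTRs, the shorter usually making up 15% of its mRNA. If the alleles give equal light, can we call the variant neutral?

Your assay replaces a seemingly inefficient step with one that almost always succeeds. A step already at its ceiling can't reveal anything that improves it. Here, the scarce short isoform suggests a weak proximal polyadenylation site, whereas SV40 processes nearly every transcript. Alleles that differ in promoting cleavage would look alike, and you would discard a functional variant.

Enhancers can raise mature mRNA output by improving cleavage without raising transcription, though few have been tested. So report no detected transcriptional difference, with processing untested. Then replace SV40 completely with about 100 bp around the proximal site, and test each allele and a no-enhancer control with both endings. A higher proximal-to-SV40 ratio for one allele, with higher output from the proximal construct itself, points to processing. In cells edited to carry each allele, measure isoforms as well as total mRNA.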